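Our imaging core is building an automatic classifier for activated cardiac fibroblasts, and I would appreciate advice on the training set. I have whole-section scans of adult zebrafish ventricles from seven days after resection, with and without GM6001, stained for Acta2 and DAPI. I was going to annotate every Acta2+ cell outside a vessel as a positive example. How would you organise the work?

Change the labels before training. In this model, activated fibroblasts upregulate postnb and fn1a/b while acta2 shows no detectable rise, and GM6001's additional Acta2+ cells are col1a2 reporter-negative. Nearly all your positive examples could be wrong, and renaming the class "myofibroblast-like" would not help.

Collect new scans with a fibroblast reporter, an endothelial marker and probes for postnb and fn1a/b. Annotate reporter-positive, non-endothelial cells with expression above uninjured levels as activated. Keep Acta2 as a separate label, and check its overlap with a second fibroblast marker, because the evidence relies on one reporter.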